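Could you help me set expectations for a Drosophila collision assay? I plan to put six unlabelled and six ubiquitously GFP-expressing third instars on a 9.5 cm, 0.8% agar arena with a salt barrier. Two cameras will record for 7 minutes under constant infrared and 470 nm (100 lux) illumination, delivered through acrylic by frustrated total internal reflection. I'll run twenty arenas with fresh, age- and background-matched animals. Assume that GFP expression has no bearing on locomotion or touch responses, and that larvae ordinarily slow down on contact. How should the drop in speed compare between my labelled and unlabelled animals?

Let's write down what our two groups share: age, background, agar, salt barrier and lighting. Then we can ask whether anything shared acts on them unequally.

Blue light is the first candidate, because larvae see 470 nm and avoid it. It could alter crawling and turning, but both groups have the same photoreceptors and receive the same modest, constant illumination before and during contact. To break that symmetry, GFP would have to change substantially what a larva sees. Its green emission is only a small fraction of the excitation light, and both partners in a collision are close to it. So we might shift everyone's baseline, but we have little reason to expect a gap between groups.

Next we look at measurement, where there is a real asymmetry. Touching larvae merge in infrared, so we outline the labelled one from fluorescence and assign the remainder to its partner. Misaligned cameras could then add jitter to the unlabelled track and disguise some slowing. However, third instars are several millimetres long, and ubiquitous GFP marks the whole body. With registered images and speeds taken over about a second, boundary errors should be small beside a real slowdown. Same-label collisions are harder to separate, so we should compare mixed pairs, which make up roughly 55% of random encounters and supply one animal of each kind.

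We should expect labelled and unlabelled larvae to slow by about the same amount, measured against their own pre-contact speeds. The absolute drop may depend on the lighting, but the difference between groups should be near zero.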